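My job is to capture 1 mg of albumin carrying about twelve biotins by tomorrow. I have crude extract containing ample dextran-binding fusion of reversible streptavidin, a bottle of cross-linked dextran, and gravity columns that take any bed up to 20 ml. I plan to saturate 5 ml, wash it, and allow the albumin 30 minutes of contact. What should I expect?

Anyone would worry about using unpurified ligand, but the binding domain lets this fusion be purified and immobilized in the same step.

I do recognise a choice that trades the number of capture molecules for their quality. Anchors probably occupy enough surface to limit loading, which is why this resin can bind only half as much per ml as amine-coupled agarose. That becomes a loss when the bed can't be made large enough. Mine can, and what I'm short of is time, which is just when the fusion is preferable.

About 5 nmol of tetramer per ml, at 1.5 albumins each, gives roughly 0.5 mg/ml, or 2.5 mg for my bed. I expect essentially all the biotinylated albumin to bind. I'll pour the 5 ml, saturate it from the extract, wash and load as planned.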